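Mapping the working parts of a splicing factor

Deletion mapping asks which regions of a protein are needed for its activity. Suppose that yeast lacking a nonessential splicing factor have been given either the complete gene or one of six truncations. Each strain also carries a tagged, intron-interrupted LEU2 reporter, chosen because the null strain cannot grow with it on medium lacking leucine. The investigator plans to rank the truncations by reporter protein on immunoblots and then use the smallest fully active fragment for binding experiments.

First find a reporter that gives a strong band with the complete factor and a clearly weaker one in the null. Blot both controls with introns of graded strength and pick an intermediate one, even if the null then grows without leucine. Growth requires less enzyme than blotting does, so the plate reporter may leave every lane near background, making active and inactive fragments look alike.

With the chosen reporter, calculate rescue from loading-normalized signals as (truncation − null)/(complete − null), and rank the fragments. Reserve the weak reporter for growth tests.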